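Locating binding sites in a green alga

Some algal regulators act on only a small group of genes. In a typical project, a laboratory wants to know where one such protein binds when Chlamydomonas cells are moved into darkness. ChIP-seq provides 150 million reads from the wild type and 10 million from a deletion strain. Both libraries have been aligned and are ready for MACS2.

Subsample the ChIP to about 12 million reads, five times with different seeds, before removing duplicates. Call each subset against the deletion strain. Relying on MACS2's own scaling instead can forfeit roughly half the peaks. The evidence is sparse, so measure the loss with one full-library call.

Next, assess completeness. Recall the subsets using `-p 0.001 --scale-to large --nomodel --extsize L`, with L the fragment length, and retain peaks consistently passing pairwise irreproducible discovery rate analysis at 0.01. A match with the default subset calls suggests that strict thresholds have not shortened the list.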